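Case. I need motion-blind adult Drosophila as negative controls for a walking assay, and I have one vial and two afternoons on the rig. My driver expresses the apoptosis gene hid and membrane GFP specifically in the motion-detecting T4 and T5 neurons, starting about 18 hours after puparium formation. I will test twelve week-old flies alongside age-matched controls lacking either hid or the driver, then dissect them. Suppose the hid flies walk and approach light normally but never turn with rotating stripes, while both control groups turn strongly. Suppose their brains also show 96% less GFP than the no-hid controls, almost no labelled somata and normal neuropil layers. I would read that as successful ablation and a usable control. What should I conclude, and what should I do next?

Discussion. What could make these flies ignore the stripes other than losing T4 and T5? General sickness or blindness would, but they walk and approach light normally. A faulty stimulus would, but both control groups turn strongly. Those controls also make an effect of either insertion alone unlikely.

Could the GFP have vanished while the cells survived? The driver might fade with age, except that my age-matched no-hid flies remain bright. An extra transgene might dilute the driver's activity, but I would expect something like a twofold drop, hardly twenty-five-fold with the somata missing and the behaviour abolished. Expression starts about eighteen hours into a pupal stage lasting roughly a hundred, and I test a week after eclosion. That leaves around ten days for death and clearance, which ordinarily take hours to days. Little remaining fluorescence is just what I should see.

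The remaining 4% deserves a moment. From memory, there are eight T4 and T5 subtypes across about 750 columns per eye, so around 6,000 cells per side. If fluorescence tracked cell number, a couple of hundred might remain, although the near absence of somata suggests fewer, with some background or debris. Because motion signals are pooled, survivors could conceivably drive turning. But I have measured that directly, and they don't under a stimulus that works strongly in controls.

Normal layers don't argue against ablation, since many other neurons make up those neuropils. Subtle wiring changes remain possible, and would matter if I were assigning a new function to these cells. I only need flies that walk well and fail to respond to motion. Twelve nonresponders cannot prove that every sibling is affected, but with anatomy this consistent I have no reason to suspect a mixed population.

I am confident that this is a successful ablation and a usable negative control. I will spend the remaining rig time on the walking assay with flies of the same genotype and age from this vial, and dissect each fly once its runs are finished, as planned.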